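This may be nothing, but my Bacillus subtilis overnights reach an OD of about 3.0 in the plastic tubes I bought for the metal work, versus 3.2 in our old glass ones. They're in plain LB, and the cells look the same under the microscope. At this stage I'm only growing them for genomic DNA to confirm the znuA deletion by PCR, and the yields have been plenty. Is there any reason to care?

No, there is no reason to care. An OD of 3.0 versus 3.2 is a difference of about 6%, well within ordinary variation between overnights and the error of diluting them for a reading. It has no bearing on whether a PCR detects your deletion, and you already have plenty of DNA.

Keep using the plastic tubes and go ahead with the confirmation:

- Use about 1 to 10 ng of genomic DNA per 25 µL reaction, diluting the prep if needed.
- Choose primers outside the homology arms, so that the product confirms the change at the right locus, and allow enough extension time for the longer allele.
- Run the parent and a no-template control alongside. If a resistance cassette makes the two products similar in size, add an internal znuA pair, which should amplify only from the parent.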